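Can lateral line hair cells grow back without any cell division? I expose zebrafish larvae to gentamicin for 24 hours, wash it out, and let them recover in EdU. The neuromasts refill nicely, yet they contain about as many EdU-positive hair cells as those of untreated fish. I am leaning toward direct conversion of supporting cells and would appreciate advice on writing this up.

Claiming direct conversion would treat an unlabeled cell as one whose precursor never divided. Your stain says nothing about DNA made before washout. Regeneration starts as hair cells die, and proliferation peaks some 12 to 21 hours after acute injury, so the relevant replication probably happened in the gentamicin. Meanwhile, your controls picked up label by growing. Extending the EdU incubation will not recover what was missed.

Repeat with the label present during the damage. At 4 days post fertilization, combine 500 µM EdU with 200 µM gentamicin for 24 hours, and give siblings only EdU. Fix a few from each group at washout to count surviving hair cells, and leave the others in plain medium for 48 hours. Then count EdU-positive hair cells in matched neuromasts, averaging within each fish. Proliferative regeneration should appear as a clear excess over controls, possibly severalfold.

Support for this explanation is limited to qualitative observation and known kinetics, and some division may continue after washout. Running your old schedule alongside the new one will test it.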